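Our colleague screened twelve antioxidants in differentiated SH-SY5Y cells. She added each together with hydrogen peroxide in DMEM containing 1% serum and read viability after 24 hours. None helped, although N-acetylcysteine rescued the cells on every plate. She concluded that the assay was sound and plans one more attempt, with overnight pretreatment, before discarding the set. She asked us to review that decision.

She should change the medium before changing the timing. DMEM with 1% serum can conceal protection that appears in Neurobasal-based medium with no pretreatment at all. N-acetylcysteine works in both, so her control cannot exclude this.

One day before treatment, she should move half her cultures into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics, keeping the rest in DMEM. Peroxide needs titrating in each, since one dose may cause roughly twice the loss in Neurobasal, and she should include doses giving equal injury. After checking compound toxicity in each medium, she should add closely spaced concentrations with peroxide for 24 hours, including 1 mM N-acetylcysteine and 5 µM carnosic acid, a medium-sensitive reference. She should read WST-1 and LDH with cell-free controls and test the compound-by-medium interaction.

Evidence for this effect is narrow, and the carnosic acid wells will let her check it herself. For now, her result is "no protection detected in this medium at this injury level."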